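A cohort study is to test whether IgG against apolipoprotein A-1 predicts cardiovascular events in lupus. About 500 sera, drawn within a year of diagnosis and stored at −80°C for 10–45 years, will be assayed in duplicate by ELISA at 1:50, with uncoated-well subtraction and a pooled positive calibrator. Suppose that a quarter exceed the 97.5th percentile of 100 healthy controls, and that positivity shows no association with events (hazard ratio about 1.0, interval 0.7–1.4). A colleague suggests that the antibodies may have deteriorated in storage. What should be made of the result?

My colleague's suggestion is reasonable in principle, because measurement error unrelated to outcome pulls a hazard ratio towards one. But how much damage would it take? To turn a true ratio of two into about one, storage would have to scramble the patients' ranking almost completely. A uniform loss of signal wouldn't do that, since the strongest sera would still be the positive ones.

IgG is among the most durable analytes in frozen serum, and at −80°C it generally retains binding for decades and tolerates several thaws. The results also argue against wholesale decay. A quarter of patients exceed a threshold that only 2.5% of healthy people should cross, which is a tenfold enrichment and a plausible prevalence for lupus.

Could storage instead have created positives? Evaporation can concentrate old samples, and aggregated IgG can stick to plastic, which would matter if the control sera were fresher. Older samples also come from patients with longer follow-up and earlier treatment regimens. However, uncoated-well subtraction removes much of the nonspecific binding, and modest concentration would mainly reclassify borderline samples. Most positives would have to be spurious to conceal a strong association, which seems unlikely in sealed tubes at this temperature. I can check cheaply by plotting corrected signal and blank-well signal against storage time, then stratifying the survival analysis by collection period. I wouldn't expect the estimate to move much.

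I would accept this as a credible null result, with deterioration an unlikely explanation. In this cohort, anti-apolipoprotein A-1 IgG positivity measured within a year of diagnosis is common but does not predict cardiovascular events. The interval argues against an increase in hazard much above 40%, while leaving room for a smaller effect. The conclusion applies to that single early measurement and does not settle whether persistent or later positivity matters.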